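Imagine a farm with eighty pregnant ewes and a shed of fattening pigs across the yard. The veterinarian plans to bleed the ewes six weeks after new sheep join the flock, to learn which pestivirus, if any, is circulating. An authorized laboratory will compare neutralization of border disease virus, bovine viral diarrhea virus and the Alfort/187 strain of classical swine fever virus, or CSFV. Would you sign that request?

Amend it first. Alfort/187 is genotype 1, and ewes infected with the Italian ovine pestivirus, a cousin of CSFV, typically manage only titers in the tens against it. Border disease virus generally scores higher and takes the blame. Against genotype 2, those same sera typically reach the thousands.

So ask for genotype 2 Diepholz immediately, ideally with the ovine virus, and compare separate endpoints. When either towers over the rest, suspect something CSFV-related. These titers won't reliably tell the cousin from CSFV itself, so your next call goes to the veterinary authority.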